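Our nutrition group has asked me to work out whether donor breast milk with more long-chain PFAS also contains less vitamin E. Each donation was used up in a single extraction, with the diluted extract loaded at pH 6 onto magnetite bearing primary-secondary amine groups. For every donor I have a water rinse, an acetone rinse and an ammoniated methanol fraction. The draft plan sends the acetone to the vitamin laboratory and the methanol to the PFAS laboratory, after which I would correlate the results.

Before thinking about statistics, I need to change the shipping plan. It assumes that PFAS stay bound through acetone, as on a weak anion-exchange cartridge. On these particles acetone is itself an effective eluent, working in about 30 seconds. We would probably give most of the PFAS to the vitamin laboratory and build our correlation on residues and non-detects.

The PFAS laboratory must get acetone, packed in polypropylene with fluoropolymer-free closures. Any vitamin E that survived preparation is probably in that same tube. I will ask both laboratories their minimum volumes, then divide the mixed acetone into measured portions and correct for each share. If there is too little, the group must choose one analysis, and these samples cannot answer the correlation question.

Neither vitamin recovery nor the distribution across this sequence is established. I will therefore spike control milk with both classes, include blanks and unspiked milk, and measure all fractions, adding labelled standards after elution to expose losses. I will pay to analyse the donors' methanol only if those controls justify it.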